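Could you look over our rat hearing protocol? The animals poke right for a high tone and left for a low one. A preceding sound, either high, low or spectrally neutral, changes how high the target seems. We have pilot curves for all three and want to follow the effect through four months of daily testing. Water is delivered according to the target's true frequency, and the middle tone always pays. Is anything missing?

Change the water rule. Even with the middle tone always paying, errors elsewhere fall mostly on one side, so rats can learn criteria that hide the effect.

Interleave all three contexts and refit after every trial:

Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

Here x is log frequency relative to the middle tone, Φ the cumulative normal, λ lapses, S_c noise, D shared decision bias, and P_c perceptual shift (zero for neutral). Take priors from your pilots. Reward right above P_c's posterior mean and left below. Leave D out, so side preferences still cost water.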